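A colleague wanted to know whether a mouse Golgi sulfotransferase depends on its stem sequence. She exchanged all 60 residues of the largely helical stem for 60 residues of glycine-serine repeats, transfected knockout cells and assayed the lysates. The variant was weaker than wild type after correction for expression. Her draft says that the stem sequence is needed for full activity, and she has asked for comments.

Most people would start by matching the residue count, as she did, but that leaves length uncontrolled. A flexible chain can stretch more than twice as far as a helix with as many residues, and linkers can fail by being too long as well as too short. One about half the size might retain what hers lost.

She should compare linkers of about 5, 32 and 60 residues with wild type and base her claim on whichever performs best. A single full rescue would overturn her sentence. No universal optimum is known, so if none rescues, she should try lengths around the strongest.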